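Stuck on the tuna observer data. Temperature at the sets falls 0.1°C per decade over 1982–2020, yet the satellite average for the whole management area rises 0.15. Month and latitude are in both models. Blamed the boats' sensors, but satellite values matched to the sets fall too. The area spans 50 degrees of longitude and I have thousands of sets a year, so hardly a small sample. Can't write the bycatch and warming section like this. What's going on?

Your fleet has most likely shifted east or west into cooler water. The matched satellite values clear the sensors, and month and latitude can't account for movement across 50 degrees of longitude. Thousands of sets only measure that shift more precisely.

To check, give each set the long-term satellite climatology for its position and month, then rerun your model. Any slope is purely from where and when boats fished, and about -0.25°C per decade would explain the whole gap.

- If that slope is strongly negative, plot set longitude by year, split by flag and set type, since observer coverage may have moved rather than the fleet. Then analyse anomalies from the local climatology in consistently fished 5-degree cells.
- If it is flat, calculate full satellite trends in those cells. The grounds may really have cooled, as parts of the eastern tropical Pacific did over this period.
- If those cells warmed, boats are probably selecting cool features or cool years within them, so compare set temperatures with the same month's cell average.

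For the write-up, report regional warming from the fixed satellite area and temperature at sets as the conditions fished. Both can be right. While they disagree, report bycatch trends as applying to the observed sets, and don't attribute them to regional warming without further evidence. Put a latitude by longitude smooth, set type and an ENSO index in the bycatch model too, or fleet movement could pass for a warming effect.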